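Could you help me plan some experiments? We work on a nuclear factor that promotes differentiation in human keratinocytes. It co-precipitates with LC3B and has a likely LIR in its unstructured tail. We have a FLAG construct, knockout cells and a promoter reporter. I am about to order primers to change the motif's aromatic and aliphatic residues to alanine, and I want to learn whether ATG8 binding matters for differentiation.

Order primers for two mutants, and test both against the whole family. Your alanine version might lose LC3B yet hold on to most other paralogs and support differentiation, hiding a real dependence.

1. Alongside it, delete about ten residues, from one before the aromatic residue to eight after. Preserve any nuclear localization signal. This window has worked for one protein and may need moving if binding persists.

2. Co-express each mutant and wild type separately with GFP or GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Add LC3B F52A/L53A to test whether wild type uses the LIR docking site.

3. Extract nuclei thoroughly, capture GFP, and blot for FLAG, GFP and p62. Normalize recovered FLAG to both its input and recovered bait.

4. Require consistently weak binding to every paralog that wild type recognizes, with normal levels, location and turnover. Prefer the alanines if they achieve this.

5. Run reporter and rescue assays with both mutants. Verify DNA binding and deplete paralogs singly. Losing a relevant one should affect wild type more than the deletion.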